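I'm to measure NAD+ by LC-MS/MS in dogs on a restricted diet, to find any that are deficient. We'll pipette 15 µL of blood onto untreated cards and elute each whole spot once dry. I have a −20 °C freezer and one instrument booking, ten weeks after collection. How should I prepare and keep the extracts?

Haematocrit changes how far blood spreads, but that needn't worry me with whole spots of known volume.

I'm less easy about leaving a biological mixture for weeks with nothing to stop its chemistry. Such mixtures go on turning starting materials into products. Unfixed brain does this during slow metal staining, digesting itself so that fewer neurons appear.

My instinct says that I would likewise lose signal, but an analyte can also be a product. In human blood, NAD+ falls on the card yet can rise about 1.5- to 2.7-fold in water eluates at −20 °C, probably because surviving enzymes make it from related metabolites. For dogs that's only a suspicion, but a high stored reading couldn't safely exclude deficiency.

Acetonitrile or guanidinium-coated cards prevent the human rise. With my cards, I'll elute in water containing labelled standard and add two volumes of acetonitrile, giving 67%, before freezing. First I'll beg time for a pilot on several dogs, comparing fresh extracts with portions held for ten weeks. Protected portions should stay within 85–115% of their starting values.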